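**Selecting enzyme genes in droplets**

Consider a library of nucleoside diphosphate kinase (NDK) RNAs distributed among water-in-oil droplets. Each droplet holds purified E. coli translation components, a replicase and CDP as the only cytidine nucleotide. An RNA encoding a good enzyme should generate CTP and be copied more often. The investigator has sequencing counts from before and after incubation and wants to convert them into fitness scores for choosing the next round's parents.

Counts reflect fitness only when the encoded enzyme controls the CTP supply. Host NDK carried in with the reagents feeds inactive variants too, and normalization cannot restore the lost selection.

Before scoring, rebuild the mixture without NDK or trigger factor, a nonessential chaperone whose preparations may retain strong NDK activity despite rigorous cleaning. Purify the other tagged proteins on two consecutive, stringently washed affinity columns, and treat the ribosomes with salt and detergent. Accept some reduction in translation. Because supporting evidence is limited, verify that replication responds to NDK mRNA, then repeat the selection.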